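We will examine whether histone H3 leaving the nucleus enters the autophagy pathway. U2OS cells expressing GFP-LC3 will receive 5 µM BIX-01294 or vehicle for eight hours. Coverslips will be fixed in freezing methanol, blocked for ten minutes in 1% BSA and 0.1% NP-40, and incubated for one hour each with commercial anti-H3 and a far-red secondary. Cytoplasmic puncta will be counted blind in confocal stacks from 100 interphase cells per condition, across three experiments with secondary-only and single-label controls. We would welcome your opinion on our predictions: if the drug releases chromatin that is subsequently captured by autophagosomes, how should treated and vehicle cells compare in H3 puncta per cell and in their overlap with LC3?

Let's follow the proposed route. Chromatin leaves the nucleus, appears as a cytoplasmic H3 spot, and is enclosed by membrane carrying GFP-LC3. Eight hours at 5 µM is a reasonable exposure for seeing this without wholesale cell death.

Could our processing hide it? Methanol can dim GFP and extracts soluble protein, but membrane-bound LC3 puncta generally remain visible and chromatin is precipitated in place. Methanol also opens membranes to antibodies, so enclosed H3 should be accessible.

Could overlap arise by chance? BIX-01294 can increase LC3 puncta independently of chromatin export. However, discrete spots occupy little of the cytoplasmic volume, so coincidence in confocal stacks should be modest, and we can estimate it by shifting one channel within the cytoplasm. The far-red label and single-label controls deal with bleed-through.

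If the hypothesis holds, we expect few cytoplasmic H3 puncta in vehicle cells and clearly more after treatment, with more H3 and LC3 double-positive puncta per cell and overlap above chance. Overlap should be partial, because some chromatin awaits capture and LC3 is lost as autophagosomes mature. The percentage of H3 puncta carrying LC3 need not rise, since the rare vehicle puncta may be captured too. This pattern would support entry into the autophagy pathway, without yet demonstrating degradation.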